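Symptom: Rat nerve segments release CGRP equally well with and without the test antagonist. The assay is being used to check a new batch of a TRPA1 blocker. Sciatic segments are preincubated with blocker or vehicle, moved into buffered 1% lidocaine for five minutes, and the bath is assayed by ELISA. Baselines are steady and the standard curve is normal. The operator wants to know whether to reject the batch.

Likely cause: The stimulus may be bypassing the channel, since 1% lidocaine is about 37 mM. In mouse sciatic nerve, release at 10 mM falls by over 90% without either TRPA1 or TRPV1. At 30 mM, normal release declines and a channel-independent component appears, supplied partly by internal calcium stores. Even complete channel loss is then hidden, so a working blocker could appear inactive.

Remedy: Keep the batch and repeat with fresh segments at 10 mM. Dissolve lidocaine hydrochloride monohydrate at 2.89 mg/mL in gassed synthetic interstitial fluid and confirm pH 7.4. At 32°C, collect two five-minute baselines, stimulate once for five minutes, and subtract the second baseline. Compare blocker with vehicle by Mann–Whitney test.

Check: The evidence covers only two concentrations in mouse, so rat tissue needs its own calibration. Confirm that release largely disappears in calcium-free buffer and with established channel blockers. Persistence without calcium suggests a route other than influx. Choose the final concentration by how much of the release depends on the channels.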